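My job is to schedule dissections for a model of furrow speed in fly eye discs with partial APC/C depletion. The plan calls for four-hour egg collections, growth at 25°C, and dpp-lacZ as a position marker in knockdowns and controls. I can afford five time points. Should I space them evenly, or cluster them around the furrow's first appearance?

Either schedule takes its starting point from marked animals and treats it as natural. But a marker made by living cells can interfere with them while routine checks look fine. Fluorescent probes for the lipid PI3P do this: they occupy the lipid and break up a recycling compartment, while cargo release carries on normally.

My marker is dpp-lacZ, and my falsely comforting check would be the controls. They can tolerate this reporter even when it turns the knockdown's slowly moving furrow into a failure to form one. I could spend all five dissections waiting for an onset that the marker has prevented.

Before booking anything, I'll pilot driver-only and knockdown siblings, with and without dpp-lacZ, at 25°C. I'll judge them by furrow morphology and Elav, counting posterior medial photoreceptors as a start. The five points will then be spread evenly from onset in reporter-free knockdowns. If carriers differ, the whole time course goes reporter-free, with the Elav front giving position.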